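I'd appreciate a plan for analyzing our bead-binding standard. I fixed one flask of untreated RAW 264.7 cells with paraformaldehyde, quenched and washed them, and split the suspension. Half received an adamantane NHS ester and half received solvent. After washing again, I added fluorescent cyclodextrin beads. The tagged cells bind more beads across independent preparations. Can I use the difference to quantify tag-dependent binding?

Subtract the mean beads per control cell from the mean beads per tagged cell within each preparation. That difference is the tag-dependent binding you want.

This comparison becomes misleading when living macrophages are cultured with an adamantane sugar. In live RAW 264.7 cells, 400 µM Ac4ManNAda over 48 hours increases CD11b and takes CD86 and F-actin close to lipopolysaccharide levels without triggering nitric oxide. Free adamantanes do some of the same, unlike ManNAc, so such experiments need tag-only and sugar-only arms. Your cells were fixed before they met adamantane and cannot mount that response. You can leave out those arms and the activation panel.

Keep cell number, bead concentration, incubation time and washes equal. Gate on single cells, exclude free beads, and use the same instrument settings throughout. Average the paired differences and give a confidence interval, counting each independent preparation as one replicate. For the usual check of chemical specificity, preblock some beads with amantadine. Binding should fall substantially, though a reversible competitor may not abolish it.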